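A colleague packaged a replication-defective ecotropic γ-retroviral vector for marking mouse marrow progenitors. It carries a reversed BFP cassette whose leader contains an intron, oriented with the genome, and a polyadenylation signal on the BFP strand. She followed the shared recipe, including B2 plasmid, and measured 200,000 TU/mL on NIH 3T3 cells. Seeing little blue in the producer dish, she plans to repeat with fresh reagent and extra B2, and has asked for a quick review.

Pushing transfection and adding suppressor is the standard response to a weak inverted vector, but here it could make the stock worse. B2 counters the effects of double-stranded RNA, and her construct already avoids making it by terminating the BFP transcript early. Dark producers are therefore expected, while B2 has little left to offer and may depress the titer.

I recommend repeating with no B2. Because support for this penalty is still slim, she should run the original recipe alongside in at least three independent pairs, holding total DNA constant with empty vector. Each titer should come from a well below 20% positive, calculated as fraction positive × seeded cells ÷ supernatant volume in mL.

She should also compare target-cell brightness with that from a vector lacking the insert. A match indicates efficient splicing. If yield remains low, the next suspects are splice sites on either side of the packaging signal, and the remedy is a backbone free of them. Producer re-entry would matter with VSV-G, but is unlikely with ecotropic particles made in human cells.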